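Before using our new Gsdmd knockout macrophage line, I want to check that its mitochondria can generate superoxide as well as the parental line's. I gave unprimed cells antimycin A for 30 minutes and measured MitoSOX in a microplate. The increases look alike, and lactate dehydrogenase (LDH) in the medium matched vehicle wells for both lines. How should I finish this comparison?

Go ahead with a standard fold-change analysis. Comparisons of these genotypes run into trouble when an inflammasome trigger ruptures parental cells and removes their signal while knockouts stay behind. Glycine is then useful for preventing rupture with gasdermin pores still active. Your brief respiratory inhibition released no extra LDH in either line, so there is no need for it here.

Repeat on independent days with equal cell numbers, vehicle controls and cell-free blanks. Keep dye loading at 2 µM for 30 minutes at 37°C, wash gently, and use fixed settings at 510/580 nm. For each line, calculate (antimycin − blank)/(vehicle − blank). Average replicate wells within a day, then report the difference between lines with a confidence interval.

As usual for this probe, check that an hour's pretreatment with 20 µM MitoTEMPO reduces the response, and look under the microscope for nuclear fluorescence. If those checks are satisfactory and the ratios remain close, you can report that the two lines have comparable responses to antimycin A under these conditions.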